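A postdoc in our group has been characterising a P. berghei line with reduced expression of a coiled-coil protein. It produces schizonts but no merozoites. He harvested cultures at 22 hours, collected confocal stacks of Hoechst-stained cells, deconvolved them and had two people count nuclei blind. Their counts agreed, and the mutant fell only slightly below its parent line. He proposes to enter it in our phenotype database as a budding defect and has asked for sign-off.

I would hold the entry until he has counted nuclei by Giemsa as well. Blinding and deconvolution improve a spot count, but neither shows whether two spots lie inside one envelope. In this parasite, chromosomes segregate without envelope breakdown, and the last nuclear division happens along with budding. A mutant that misses that division could look almost normal by Hoechst while having about half the expected nuclei.

Each new culture should supply three measurements. First, he should count nuclear bodies on thin Giemsa smears, scoring merozoites separately. Smears taken every two hours until past the parent's maturation will reveal whether the mutant is merely slow. Second, at a matching late time point, he should incubate a sample with Hoechst 33342 at 37°C for ten minutes and record the spots as foci. Third, he should check replication by flow cytometry, using the schizonts' Hoechst histograms and mean intensity.

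Three independent experiments, each with 100 schizonts per line and stain, are a reasonable start. Both counts belong in the same classes of 2–5, 6–10 and above 10. Since mature P. berghei usually has 12–13 merozoites, passing ten generally takes the final division. Segmented parental cells have one genome per nucleus, so disagreement between stains there signals a scoring fault.

He should then compare mutant with parent within each stain and choose the matching description.

- Reduced DNA and two low counts suggest that replication is unfinished.
- Full DNA content and two low counts suggest a segregation defect.
- Full DNA content and abundant foci with few Giemsa nuclei suggest a missed final division.
- Normal results on all three measures suggest the budding defect he proposes.

The entry should carry both counts and remain provisional. Experience with this discrepancy is slight, and Giemsa can make adjacent nuclei look like one. An envelope marker or electron microscopy is needed to settle whether the nuclei divided.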